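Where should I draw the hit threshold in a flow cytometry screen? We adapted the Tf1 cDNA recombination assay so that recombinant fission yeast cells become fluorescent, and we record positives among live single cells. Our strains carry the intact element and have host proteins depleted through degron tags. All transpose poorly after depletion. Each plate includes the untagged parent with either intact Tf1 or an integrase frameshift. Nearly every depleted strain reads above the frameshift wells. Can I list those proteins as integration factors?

You need another control first, and having nearly everything pass is a sign of that. Integrase protein promotes cDNA recombination even when it cannot integrate. Your frameshift wells have lost that help, whereas a depleted strain blocked only at integration would keep it. Counting cells by fluorescence does not change this biology.

Expect catalytically dead Tf1 integrase to support around two-thirds of normal recombination, and a frameshift somewhat less than half. A strain level with your frameshift wells is thus missing about a third of the signal it should have.

Build several active-site substitutions in your fluorescent reporter, and verify that each abolishes integration while leaving integrase abundant. Run them in the parent on every plate, beside both existing controls and with the same depletion treatment. The expected size rests on only a few alleles, so let your own wells set the number.

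For each well, calculate the positive fraction of live single cells and subtract the background from a reporter-free control. Divide by the corresponding wild-type value to obtain R. Average R across the active-site mutants to obtain B, and put your threshold a little under B, allowing for differences among alleles and replicates.

Then report R/B for each strain. A value near 1 fits a block confined to integration. For strains under the threshold, suspect expression, reverse transcription, nuclear import or recombination itself. Integration might be impaired as well, particularly if transposition drops much further. Treat the ratio as approximate, since recombination may not track nuclear cDNA proportionally.

Blot every candidate for Gag and integrase, including those that pass, and set aside any down twofold or more. Check mature cDNA by DNA blot, which cannot establish nuclear delivery. Finally, put the frameshift reporter into the remaining strains. If integrase explains their extra signal, they should drop to the parent's frameshift level. List the survivors as candidates for a late step.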